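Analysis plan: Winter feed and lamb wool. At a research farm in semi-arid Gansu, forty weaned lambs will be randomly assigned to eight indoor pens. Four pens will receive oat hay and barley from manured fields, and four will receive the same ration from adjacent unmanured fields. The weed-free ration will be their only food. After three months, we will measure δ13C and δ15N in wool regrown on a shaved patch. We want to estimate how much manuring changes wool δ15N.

Wool takes its nitrogen from feed, so its δ15N reflects the plants eaten plus a trophic increase. Manure usually raises crop δ15N, and that rise passes into new fibre.

Interpretation becomes harder when groups obtain different shares of their nitrogen from C4 plants. In northern China's dry grasslands, wild annual C4 herbs average about 2‰ above biennial and perennial C3 herbs in leaf δ15N. Results differ between labs, so anyone comparing such grazers should check the offset locally and subtract its expected contribution. Our lambs will eat only oats and barley, which are both C3 crops. No C4 nitrogen enters either diet, and we will apply no correction.

We will shave the patch after an adjustment period on the ration, so that regrowth reflects the assigned feed. Values will be averaged within pens, because feed is assigned by pen. We will compare the four manured-feed means with the four unmanured-feed means using a two-sample t interval, and report that difference directly as the effect of manured feed on wool δ15N.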